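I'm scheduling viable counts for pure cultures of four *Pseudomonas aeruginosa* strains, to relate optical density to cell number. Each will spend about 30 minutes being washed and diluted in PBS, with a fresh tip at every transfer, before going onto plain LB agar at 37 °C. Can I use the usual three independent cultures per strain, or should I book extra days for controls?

Carryover between dilutions is what most people would query, but your fresh tips take care of that.

I paused instead at the unfed interval before plating, because such a history can weaken cells for a subsequent challenge. In this species, half an hour in PBS can reduce colony formation on LB-triclosan while leaving cells viable. The reason is unknown, and the loss differs among strains, which would distort your calibrations.

However, the loss requires both the buffer and the triclosan, and your agar has none of the latter. That time in PBS alone doesn't measurably lower counts. Schedule your three cultures per strain, plate several dilutions as usual, and fit the counts directly, with no extra days.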